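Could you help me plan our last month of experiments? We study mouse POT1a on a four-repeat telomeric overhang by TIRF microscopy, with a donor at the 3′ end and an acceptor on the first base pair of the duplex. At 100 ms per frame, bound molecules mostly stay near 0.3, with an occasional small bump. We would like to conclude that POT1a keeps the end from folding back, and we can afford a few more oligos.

Written up now, your result could describe a looping complex as stably extended. The tip may approach the duplex away from your acceptor, so that a large movement registers as a small bump or nothing.

Spend the oligo budget on acceptors about four and eight base pairs inside. Keep the tip donor, and run both alongside your original under identical conditions. Four or five base pairs put a dye nearly on the opposite face, so either could be the better reporter.

Record bare and bound baselines for each. Go through hundreds of traces at your current frame rate or faster, report the dynamic fraction, and compare the distributions from those dynamic traces. Take kinetics from the position with the widest reproducible range.

If spikes appear, confirm that they outlast washout, do not depend on protein concentration, and come from complexes that resist competitor DNA. Values above folded bare DNA argue against mere refolding.

Support for this approach comes from one system in vitro, so your bumps may be nothing. Three quiet positions would make extension much more convincing.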